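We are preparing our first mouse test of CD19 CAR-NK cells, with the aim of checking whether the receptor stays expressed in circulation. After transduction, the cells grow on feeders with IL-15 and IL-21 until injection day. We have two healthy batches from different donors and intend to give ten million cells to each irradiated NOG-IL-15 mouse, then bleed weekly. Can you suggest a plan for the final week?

Wash the cells two days before injection and culture them without any cytokines, IL-15 included. Cells injected straight from stimulation can cause sharp, donor-dependent weight loss within 48 hours, and resting can prevent this while preserving engraftment. Rest both batches equally, grow extra, and recount viable cells before dosing. Keep irradiation light, starting at 0.9 Gy four days before transfer. Evidence is limited, findings differ among labs, and CAR cells may respond differently, so pilot both batches against irradiation-only controls with daily weighing. Extend towards four days if needed and viability allows.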